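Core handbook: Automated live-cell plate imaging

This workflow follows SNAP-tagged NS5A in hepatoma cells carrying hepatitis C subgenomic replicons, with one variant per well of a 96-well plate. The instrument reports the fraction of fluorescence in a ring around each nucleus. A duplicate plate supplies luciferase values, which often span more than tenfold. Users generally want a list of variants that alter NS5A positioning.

The usual first move is to rank wells against wild type and retest hits from plasmids. However, weak replication can shift scores, and plasmids can produce clustering absent from replicons.

1. Plate each candidate beside preferably two unrelated, equally impaired replicons, to reveal what impairment alone does.
2. Verify matching replication and protein at scanning, because levels change over time.
3. Call hits only when candidates shift and their controls resemble wild type, since shared shifts prove nothing specific.
4. Confirm positive and negative plasmid findings in replicating wells.
5. Validate on fresh plates, because results differ across laboratories.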